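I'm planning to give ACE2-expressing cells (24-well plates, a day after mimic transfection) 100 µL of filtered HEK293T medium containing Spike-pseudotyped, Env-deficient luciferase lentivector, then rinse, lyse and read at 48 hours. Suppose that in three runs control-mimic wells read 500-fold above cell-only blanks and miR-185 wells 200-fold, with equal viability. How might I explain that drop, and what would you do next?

Your cell-only blanks don't capture luciferase carried over in the producer medium, or particles taken up without Spike, so it is worth asking how much those could contribute. Free enzyme loses activity over two days at 37 °C, and your rinse removes most of the remainder. Particles without a fusion protein transduce very poorly. Both groups also receive the same inoculum, so a shared background would make the proportional drop look smaller. To create your result, background would have to supply at least 60% of the control signal and be selectively removed by miR-185, which is unlikely.

The other consideration is which step has changed. Equal viability argues against cell loss, but light output depends on reverse transcription, integration and expression as well as entry. A microRNA could plausibly affect any of these by this much, which leaves the mechanism open without undermining the drop itself.

I would read this as a real reduction of about 60% in reporter transduction, with reduced Spike-mediated entry as a reasonable working hypothesis. Next, run the same vector pseudotyped with VSV-G, diluted to give a similar signal, and include envelope-free particles once to establish the true floor. If only Spike transduction falls, measure surface ACE2 and the relevant protease, TMPRSS2 or cathepsin L. If both fall, test the mimic on cells already carrying the integrated reporter, to separate an expression effect from shared earlier steps.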